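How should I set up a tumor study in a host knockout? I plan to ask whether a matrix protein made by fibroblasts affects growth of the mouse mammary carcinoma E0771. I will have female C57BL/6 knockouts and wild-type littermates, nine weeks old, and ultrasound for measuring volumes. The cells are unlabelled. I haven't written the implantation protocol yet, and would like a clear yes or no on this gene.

Best answer: Your deletion is body-wide, but each tumor will sample mainly the neighbourhood you put it in. Whenever an outcome relies on local support, a missing component may be limiting in one place and unimportant in the next. Fibroblasts under the skin and in the mammary gland work among different cells and matrix. Pick a location where your protein isn't limiting, and you'll get a convincing "no" for a gene that matters elsewhere.

I can't say that this happens with E0771. The warning comes from one human breast line, MDA-MB-231, in immunodeficient mice. Host integrin α11 can matter detectably in the fat pad alone, whereas strain background can show up in the flank alone. So neither site can be trusted to catch every host effect, and you need both to find out how yours behaves.

Randomize each genotype to subcutaneous flank or fourth fat pad. Use the same suspension and dose throughout, and skip Matrigel if the cells engraft without it, since supplying matrix might cover for the defect. Pilot both sites to choose the dose, group size and a comparison day before necrosis sets in. Then fit log volume to genotype, site, time and their interactions, with mouse as a random effect, and test genotype by site directly. Report a knockout-to-control ratio and confidence interval for each, and attach the site, dose and time to any "no".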